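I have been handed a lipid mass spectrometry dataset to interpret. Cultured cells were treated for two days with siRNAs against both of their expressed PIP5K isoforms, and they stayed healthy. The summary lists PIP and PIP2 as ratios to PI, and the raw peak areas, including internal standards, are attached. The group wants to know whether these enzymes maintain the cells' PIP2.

I need to look at PI before anything else, because combined PIP5K knockdown can lower it in viable cells. How widely this happens is unknown. The fold change in PIP2/PI equals the PIP2 fold change divided by the PI fold change, so matching losses would give a flat ratio while unchanged PIP seemed to accumulate. I could easily mistake that for compensation, however tight the replicates.

I will divide PI by its internal standard alone and compare identically seeded cultures within each experiment, using counts or protein to account for cell number. I keep the ratios only if the confidence interval excludes a PI shift that would change my answer.

Otherwise, I will report each lipid against its standard and independent input. That may be too noisy. Using the controls' coefficient of variation (CV), I need about 16 × (CV/d)² replicates per group for 80% power to detect a fractional change d. If the change is unresolved, I will write "undetermined" and request a 30-minute pan-PIP5K inhibitor titration, with PI rechecked and a second compound for confirmation.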